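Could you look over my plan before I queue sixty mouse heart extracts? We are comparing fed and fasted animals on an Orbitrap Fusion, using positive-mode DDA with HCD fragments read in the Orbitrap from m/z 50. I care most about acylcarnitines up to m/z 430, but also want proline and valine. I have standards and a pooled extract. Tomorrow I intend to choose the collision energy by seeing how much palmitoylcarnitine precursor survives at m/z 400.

A quick tuning run could convince you that palmitoylcarnitine is overfragmented when its precursor is simply going undetected. On a Fusion, HCD ions beyond about five times the first mass can be weak, which means beyond 250 in your method. Lowering the energy to compensate would leave other compounds underfragmented.

1. Move the first mass to about 85, for coverage to roughly 425. Confirm that the acylcarnitine marker at 85.03 is recorded well, since it sits at the edge.

2. Verify the effect, because not every lab sees it. Acquire small, medium and large standards from 50, 70, 85 and 100 at identical energy and filling settings. Heavy ions that gain absolute intensity were being lost to the scan range. Adopt the lowest start that retains those you need.

3. Give precursors below 250 an extra scan from 50, capturing proline's fragment at 70 and valine's at 72.

4. Now tune energy, beginning with normalized steps of 10, 30 and 50%. Aim for a precursor at 15–45% of the base peak.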